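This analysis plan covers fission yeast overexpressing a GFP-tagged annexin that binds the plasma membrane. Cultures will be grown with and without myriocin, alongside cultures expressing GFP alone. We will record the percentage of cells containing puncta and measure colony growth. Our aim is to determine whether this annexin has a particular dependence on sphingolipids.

We will add plasma membrane-anchored GFP, matching vector, promoter and abundance, and confirm that it localizes correctly and harmlessly without drug. Sphingolipid disruption can make even this inert cargo punctate and toxic while sparing soluble GFP. That evidence comes from budding yeast, so this arm also checks whether it applies here.

At doses that soluble GFP cultures tolerate, we will calculate treated growth divided by untreated growth for every construct, scoring puncta separately. Responses shared with anchored GFP will be reported as general mishandling of membrane-targeted proteins. Only an excess will count as potentially annexin-specific.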